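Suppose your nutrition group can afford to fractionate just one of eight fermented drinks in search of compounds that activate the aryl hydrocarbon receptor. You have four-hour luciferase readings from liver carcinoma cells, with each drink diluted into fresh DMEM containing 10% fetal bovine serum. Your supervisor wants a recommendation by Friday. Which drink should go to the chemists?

Those drinks arrived in fresh DMEM, which activates this receptor itself. Even shielded from light, it can lift the signal a few hundredfold over saline, and fetal serum suppresses that erratically, so your best candidate could be buried. Before choosing, rinse the cells and repeat the four-hour exposure in phosphate-buffered saline and, separately, in pure adult human serum. Divide by vehicle in the matching fluid. Include medium-only wells too, since evidence on this background's size is limited. The winner can change between fluids, so favor a drink that is clearly active in both.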